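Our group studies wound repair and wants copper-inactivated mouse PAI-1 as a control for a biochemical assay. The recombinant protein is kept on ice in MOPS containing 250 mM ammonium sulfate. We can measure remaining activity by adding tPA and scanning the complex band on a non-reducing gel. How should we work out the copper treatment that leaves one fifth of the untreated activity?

Each band reflects protein that survived both spontaneous latency and copper exposure. Dividing by an equally incubated copper-free sample cancels the first loss, leaving approximately exp(−Δk × t), where Δk is the extra rate caused by copper. Leaving one fifth after 30 minutes requires Δk = ln 5/30, or about 0.054 per minute.

Adding copper directly to the stock may never reach that rate, because stabilising ammonium sulfate can suppress Δk. As a rough guide for PAI-1, merely halving activity takes over 1000 µM copper at 250 mM salt, against about 150 µM at 100 mM. Those estimates may not transfer to your mouse protein, so test for the masking directly.

Leave the stock cold in high salt. Just before treatment, dilute one portion 2.5-fold to 100 mM ammonium sulfate and prepare another at 250 mM, matching protein concentration and pH 7.4. Expose both to zero and 5–1000 µM CuSO₄ for 30 minutes at 37 °C. If lower salt reveals the response, interpolate 0.2 on that curve against log dose, and prepare your control under those same conditions.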